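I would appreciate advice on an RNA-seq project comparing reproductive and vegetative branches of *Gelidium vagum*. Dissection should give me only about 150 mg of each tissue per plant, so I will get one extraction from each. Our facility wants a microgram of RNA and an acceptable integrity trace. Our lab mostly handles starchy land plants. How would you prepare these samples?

With one small portion of *Gelidium* per extraction, you cannot afford the losses that come with the customary method for polysaccharide-rich plants. CTAB followed by lithium chloride recovers about a quarter as much RNA from this species as guanidine and silica do, sometimes less. Its RNA is also more degraded. The difference is clear even though its explanation is not.

Powder the branches under liquid nitrogen and vortex for a minute in 0.5 mL of 8 M guanidine hydrochloride containing 20 mM each of MES and EDTA. Leave out phenol. Spin for five minutes at 15,000 × g, mix the supernatant one to one with absolute ethanol, and bind it to a silica RNA column. Give one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol. Dry by spinning, elute in 20 µL of water, and treat with DNase.

Rehearse on trimmings, since material from your site may behave differently. Once those meet the facility's requirements, use this procedure for both branch types.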